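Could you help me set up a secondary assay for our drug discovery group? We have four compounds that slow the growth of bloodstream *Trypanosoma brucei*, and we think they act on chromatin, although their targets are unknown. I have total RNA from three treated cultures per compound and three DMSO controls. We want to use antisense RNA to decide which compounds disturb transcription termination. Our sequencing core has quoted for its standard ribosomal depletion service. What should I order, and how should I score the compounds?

The antisense RNA you see in this parasite depends on how the library is prepared. Depletion detects the broad rise, up to about twofold, that follows loss of histone H4v. It nearly misses the peaks at termination sites that poly(A) selection reveals after loss of base J. Your compounds could mimic either defect, so order both preparations.

The likely reason is that depletion recovers 10 to 100 times more baseline antisense. When a fraction f rises k-fold, the total changes by 1 + f(k − 1), so quadrupling a 3% component gives just 1.09-fold at any sequencing depth.

1. Divide each of your fifteen samples between a stranded oligo(dT)-selected library and a stranded, random-primed, rRNA-depleted library. If available, include J-null RNA as the positive control for the first and H4v knockout RNA for the second, along with parental RNA.
2. Count the strands separately along whole chromosomes in 5 kb windows moved in 1 kb steps, widening them if reads are sparse. Assign antisense from each transcription unit's direction. Readthrough at head-to-tail junctions will be sense.
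3. Convert to reads per million mapped reads, and divide treated by DMSO within each preparation. Do not scale to total antisense or unit interiors, which would erase a uniform rise.
4. Plot the ratios against unit boundaries. Give each compound separate scores for peaks near termination sites and for increases across whole units.
5. Confirm that sense coverage is stable, especially as these cells grow poorly. Compare DMSO antisense between preparations to measure your own background, because the sizes above rest on limited evidence.
6. Label every score with its RNA fraction, and call a compound negative only if both are flat.

Follow up hits with nascent RNA measurements, since altered processing or stability can also raise steady-state antisense.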